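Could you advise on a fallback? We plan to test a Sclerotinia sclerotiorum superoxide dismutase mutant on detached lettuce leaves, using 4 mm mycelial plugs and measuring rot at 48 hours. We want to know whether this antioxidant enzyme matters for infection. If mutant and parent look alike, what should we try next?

You would have only one simplified test, and weaknesses stay hidden when the relevant load is absent. Dilute gel, for instance, looks ideal for growing vessel cells until it must survive shaking around an organoid.

Cut lettuce might similarly spare your mutant, making a useful enzyme look idle. That is only a suspicion for Sclerotinia. In its relative Botrytis, however, detached tomato largely hides detoxification defects seen on other hosts, possibly through a weaker oxidative burst.

Next, inoculate attached bean, Nicotiana benthamiana and Arabidopsis in parallel, with both attached and cut lettuce. Use three runs and test the strain × host interaction. Then try burst-impaired RBOHD Arabidopsis: if host oxidants cause a defect there, the mutant should benefit proportionally more than its parent.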